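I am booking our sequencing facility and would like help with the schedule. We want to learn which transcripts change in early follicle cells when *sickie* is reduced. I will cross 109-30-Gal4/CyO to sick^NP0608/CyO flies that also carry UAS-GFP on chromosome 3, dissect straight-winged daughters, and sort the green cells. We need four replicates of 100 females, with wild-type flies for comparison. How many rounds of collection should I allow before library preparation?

Hold the booking, because this cross is unlikely to supply your samples. The driver 109-30-Gal4 is itself inserted in *sickie* and fails to complement lethal sick^NP0608. Straight-winged adults, normally a third of the offspring, will be close to absent, and further collections will not fix that.

1. Switch to 109-30-Gal4 driving GFP and *sick* RNAi. Include temperature-sensitive Gal80, rear the flies cool, and warm the adults to start knockdown.
2. Replace the wild-type comparison with flies carrying the same driver, GFP, Gal80 and a control RNAi, shifted identically. The insertion alone could affect your transcript measurements.
3. Run a small cross to verify knockdown and measure adults per vial, A, and the desired genotype's fraction, f.
4. Allow 2 × 100/(Af) vials per replicate, and book sequencing around the number of rounds your incubator space requires.

The evidence for lethality does not exclude rare survivors. You can check with a vial of your original cross: no straight wings among n adults puts their frequency below roughly 3/n with 95% confidence.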